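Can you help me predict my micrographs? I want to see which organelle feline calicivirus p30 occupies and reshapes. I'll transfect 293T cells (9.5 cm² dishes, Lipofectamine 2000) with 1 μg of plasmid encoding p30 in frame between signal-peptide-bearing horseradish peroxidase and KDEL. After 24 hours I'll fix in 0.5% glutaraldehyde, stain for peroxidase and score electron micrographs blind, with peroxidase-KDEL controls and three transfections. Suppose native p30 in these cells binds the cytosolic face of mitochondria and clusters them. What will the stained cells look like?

Start with where your fusion goes as it is made. The signal peptide emerges first and directs the ribosome to the endoplasmic reticulum (ER). Peroxidase is threaded into the lumen, and p30, being part of the same chain, follows it, with KDEL retrieving any soluble fusion that escapes to the Golgi. Native p30 acts on the cytosolic face of mitochondria, so this construct puts a membrane between p30 and its target.

Could enough escape to cluster mitochondria anyway? A small fraction might fail to translocate, but it would probably be degraded, and peroxidase does not mature into an active enzyme in the cytosol, so it would not stain. A hydrophobic stretch in p30 might instead halt translocation and leave part of the protein facing the cytosol. That would still give an ER-anchored fusion with lumenal peroxidase, and any mitochondrial tethering would be an unreliable guide to native behaviour.

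Loading the ER with peroxidase could also alter its shape, but peroxidase-KDEL is generally well tolerated, and your control would reveal such changes. That control cannot reveal that p30 has been sent to the wrong compartment.

I expect dark reaction product in the ER lumen and nuclear envelope, much as in the peroxidase-KDEL controls, with unstained mitochondria that remain normally distributed. Misfolded or membrane-anchored fusion might dilate or distort some ER, which could wrongly suggest that p30 normally occupies and reshapes it. To see the real effect, express p30 separately from peroxidase-KDEL, which should give clustered, unstained mitochondria alongside stained ER. To locate p30 itself, use immunogold labelling or an APEX2 fusion with no signal peptide or KDEL, checking that the tagged protein still clusters mitochondria.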